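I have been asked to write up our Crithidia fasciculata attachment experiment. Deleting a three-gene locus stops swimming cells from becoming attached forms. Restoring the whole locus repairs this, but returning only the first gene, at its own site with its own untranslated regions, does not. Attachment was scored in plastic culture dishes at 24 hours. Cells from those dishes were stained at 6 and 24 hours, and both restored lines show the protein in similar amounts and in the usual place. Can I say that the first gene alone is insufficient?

That claim needs the protein to have been present where and when the cells failed to attach, so I should check where our expression evidence came from.

I would worry if we had checked protein in culture and then scored development in a mosquito. Trypanosomatids regulate their genes largely after transcription, and even a construct at the native locus can behave well in medium, make transcript in an insect, and yield no detectable protein there. I would then need to stain gut-derived cells beside the whole-locus line before interpreting the failure.

Here, though, attachment was scored in dishes, and the stained cells came from those same dishes. No change of environment separates the expression check from the phenotype. The protein was there early and late, correctly placed, at about the level seen in the line that does attach.

I can use the ordinary reading without another experiment. I will put the attachment counts beside the staining and write that the first gene alone is insufficient to restore attachment in this deletion background under these culture conditions.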